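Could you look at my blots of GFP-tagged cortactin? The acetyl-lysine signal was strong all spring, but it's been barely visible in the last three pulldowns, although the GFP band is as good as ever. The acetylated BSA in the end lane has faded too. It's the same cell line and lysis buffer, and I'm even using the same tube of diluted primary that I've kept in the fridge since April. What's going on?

From your description, the diluted primary has most likely gone off. The acetylated BSA never goes through your cells or pulldown, so its fading points to detection, and the steady GFP band argues against poor recovery or transfer. Working dilutions lose activity over months, especially with reuse.

Make a fresh dilution from stock at your spring concentration (typically 1:1,000 in TBST with 5% BSA). Before using more pulldown, spot a dilution series of acetylated BSA onto two nitrocellulose strips and compare old and fresh primary at the same exposure. If the fresh one works, reprobe your last three membranes overnight at 4°C, which may save repeating the experiments.

If both strips are faint, replace the secondary, particularly if your GFP blot uses a different one. Next try fresh ECL, if you use it, and fresh acetylated BSA, and only then order new primary. In future, date your working dilutions and replace them after a week or two.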